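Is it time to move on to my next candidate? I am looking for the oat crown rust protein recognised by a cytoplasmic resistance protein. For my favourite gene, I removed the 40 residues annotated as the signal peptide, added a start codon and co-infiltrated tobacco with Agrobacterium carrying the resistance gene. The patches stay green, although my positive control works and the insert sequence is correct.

Keep it for now, because you may have cut into the working protein. Forty residues is suspiciously long for a signal peptide, and restoring only a few can turn a silent construct into a strongly recognised one.

Amplify the complete spliced coding region. Test it alongside your current construct and versions starting at residues 21, 26, 31 and 36, with added start codons, in the same vector. Don't skip those intermediates, as certain effectors also fail when left whole. If any repeatedly causes necrosis only with the resistance gene, you have evidence of recognition.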